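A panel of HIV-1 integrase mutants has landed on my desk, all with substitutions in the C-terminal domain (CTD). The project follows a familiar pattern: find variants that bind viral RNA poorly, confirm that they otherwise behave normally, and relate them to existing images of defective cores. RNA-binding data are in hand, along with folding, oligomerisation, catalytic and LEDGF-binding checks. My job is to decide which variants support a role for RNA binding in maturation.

"Otherwise normal" only covers what someone has measured. None of these checks reports on INI1/SMARCB1, whose Rpt1 domain needs the same CTD residues as TAR RNA. W235E makes the gap clear to me, since it keeps LEDGF binding while losing nearly all INI1 binding.

I should fix my acceptance rule first. A variant counts as RNA-selective only if it loses RNA binding and keeps roughly wild-type INI1 binding, allowing for replicate variation. W235F, which keeps both, will be my benchmark, with W235E as the control that loses both.

For the reagent, I need His-SUMO-tagged INI1 183–304, because the shorter 183–265 piece binds badly. I will titrate wild-type GST-CTD against it and against biotinylated TAR by Alpha, then test the panel against both below saturation. About 100 mM NaCl is right. At 500 mM, I would weaken only the RNA interaction and skew the comparison. Each variant gets two scores, both calculated as (mutant − background)/(wild type − background).

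Next comes competition in both directions on wild-type CTD, with four-parameter fits. The IC50 values should be similar, though they depend on the assay, and an unrelated stem-loop should compete little. Then I will check full-length proteins by co-immunoprecipitation and, later, blot equal amounts of archived virion lysate for INI1. Incorporation should be lost with W235E and R228A.

I may well end up with no qualifying variant. K264A/K266A and R269A/K273A each weaken both interactions similarly, with cellular confirmation of INI1 loss only for the latter. Substitutions outside this surface need their own testing.

For any variant that loses both, I will report that the shared surface matters for maturation and that the responsible partner is unknown. It could even be a third protein, since W235E also weakens SAP18 binding. Removing INI1 would not resolve this, as particle production would suffer.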